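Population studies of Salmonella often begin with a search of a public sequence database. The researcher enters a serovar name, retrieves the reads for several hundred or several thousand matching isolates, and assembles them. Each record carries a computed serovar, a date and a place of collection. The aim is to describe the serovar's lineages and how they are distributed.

Membership of the collection must be established first. A database's computed serovar can differ from your own run of the same program, for reasons that remain uncertain. Allow for conflicts in a few percent of genomes, possibly concentrated in one relative that would then pass for a lineage of your serovar.

1. Retype every isolate. Run SeqSero2 locally, bettercallsal on reads and SISTR on assemblies. Give separate columns to the stored name and to SISTR's antigen, core genome MLST (cgMLST) and overall calls.

2. For each pair of sources, divide matching calls by isolates compared. Sort conflicts by alternative serovar and antigen, tallying incomplete formulas separately. Look hardest at stored versus local SeqSero2.

3. Set aside likely mixtures, flagged by multiple bettercallsal serovars and SISTR quality warnings. SeqSero2 can join antigens from two strains and name a third serovar.

4. Add references for every alternative serovar, preferably confirmed in a laboratory.

5. Build a tree of the disputed locus, using fliC or fljB for H antigens and rfb for O antigens. Include references and undisputed isolates.

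6. Cluster the cgMLST allele profiles and, separately, pangenome gene content. The cgMLST serovar label cannot replace this step. It names the nearest reference and may give an antigenically different relative the original name. Seven-gene MLST can also miss the difference.

7. Relabel or exclude a group when local calls, antigen tree and clustering agree against the stored name, whatever the cgMLST label says.

8. Leave a group unresolved if only genome similarity favours renaming it, since serovars can be polyphyletic. Analyse the population with and without it, and test representatives with antisera where possible.

Report agreement as concordance, because bettercallsal's reference names also come from the database. Evidence across serovars and pipelines is thin, so rely on your own rates. Remember too that the search missed any true members filed under other names.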